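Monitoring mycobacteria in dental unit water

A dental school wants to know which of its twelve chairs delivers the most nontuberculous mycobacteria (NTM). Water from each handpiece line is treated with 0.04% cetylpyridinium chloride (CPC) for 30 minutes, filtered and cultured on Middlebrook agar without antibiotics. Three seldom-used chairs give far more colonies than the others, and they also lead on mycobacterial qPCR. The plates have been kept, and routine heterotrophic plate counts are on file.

Consult the heterotrophic counts before ranking the chairs. CPC kills only a proportion of competing bacteria, so water from a heavily colonized line can leave enough survivors to dominate antibiotic-free agar. NTM may make up three quarters or more of the colonies from clean water but less than a tenth from stagnant water. Agreement with qPCR proves nothing about the colonies, because stagnation can favor both groups.

Heterotrophic counts in the thousands per milliliter should raise suspicion. This is only a rough guide from tap water, so measure the NTM share for every chair:

1. Pick at least 10% of the colonies at random.
2. Identify them by MALDI-TOF, using bead-beating extraction, a mycobacterial library and a mycobacterial positive control.
3. Examine unidentified isolates by acid-fast staining or sequencing, and record failed subcultures separately.
4. Calculate adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed).

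Rank the chairs again, reporting both counts and the number analyzed. Where a low adjusted count accompanies high qPCR, flag the culture as compromised, since competitors may have hidden NTM.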